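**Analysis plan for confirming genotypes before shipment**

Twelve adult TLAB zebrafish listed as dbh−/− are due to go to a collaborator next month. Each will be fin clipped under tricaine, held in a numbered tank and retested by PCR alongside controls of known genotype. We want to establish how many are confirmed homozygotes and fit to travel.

We will anesthetize with 0.08 mg/ml tricaine. Homozygous adults survive clipping at this concentration but often die after the usual 0.16 mg/ml, a pattern that so far rests on anecdote. Exposure will be brief, and no fish will be cut until it is unresponsive. Depth, time under, recovery and survival will be logged before PCR and then summarized by genotype. If fish stay responsive or homozygotes die, we will pause for a veterinary review of anesthetic and handling. Otherwise, we will retain this dose and ship the confirmed, fully recovered fish.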